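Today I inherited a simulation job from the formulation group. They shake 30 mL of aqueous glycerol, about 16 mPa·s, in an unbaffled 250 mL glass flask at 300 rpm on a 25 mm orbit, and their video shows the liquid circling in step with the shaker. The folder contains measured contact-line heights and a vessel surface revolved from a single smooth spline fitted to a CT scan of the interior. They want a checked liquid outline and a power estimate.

The single smooth spline is what catches my eye, because it means the base flows into the cone without a jump in slope. Had someone joined a quarter torus to a cone, I would rebuild it first. That leaves a kink which, with water, can pull the crest and tail down by as much as 15 mm or so and produce an artificial shoulder. This surface follows the real glass, so I will use it as supplied and follow the normal routine.

First, I will set up a volume-of-fluid run with k-ω SST and roughly 140 µm cells at the wall. The rotating horizontal acceleration is (2πn)²d₀/2. With n = 5 per second and d₀ = 0.025 m, that gives about 12.3 m/s².

Next, I will trace where liquid fraction passes through 0.5, plotting height against angle from the centrifugal force. At this viscosity I expect a film around half a millimetre thick, so the samples nearest the glass may give an almost flat line. I will step from 0.05 mm towards 1 mm off the wall and keep the outline once it holds steady.

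Then I will compare it with their measurements in three parts. The leading edge may be about 15° late in a liquid this viscous. The crest should agree or sit up to 3 mm under. The tail deserves the least weight because it fades into the film. I do not plan to fit contact angle or surface tension, as modest changes should do little.

Finally, I will integrate viscous and turbulent dissipation and check their sum against P = ρn³d⁴V^(1/3)(70/Re + 25Re^−0.6 + 1.5Re^−0.2). Here Re = ρnd²/η, d is the largest inner diameter from the scan, V is the fill volume, ρ is density and η is viscosity, all in SI units.

Their liquid is Newtonian, moves in phase and falls within the range where this approach is validated. If heights and power agree, I can send both results.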